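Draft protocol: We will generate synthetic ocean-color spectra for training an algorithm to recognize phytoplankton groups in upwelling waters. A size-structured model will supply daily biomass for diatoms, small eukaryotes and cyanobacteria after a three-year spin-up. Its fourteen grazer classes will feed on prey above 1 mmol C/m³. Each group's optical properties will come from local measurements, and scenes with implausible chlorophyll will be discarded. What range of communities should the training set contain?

Comments: Borrowed optical properties are the familiar weakness of synthetic spectra, but yours are local.

Less obvious is that consumers of every size leave the same amount uneaten. Where prey differ in competitive strength, reserving that much for each probably lets the most efficient crowd out the others. Cyanobacteria would benefit here, so expect too few diatom-rich scenes. The algorithm could learn that green coastal water means small cells.

Your chlorophyll filter won't prevent this, since a uniform refuge can give realistic totals with tiny cells dominant and diatoms scarcest. On present, limited evidence, only a threshold that increases with grazer size produces a coast led by diatoms. Amend the protocol as follows.

1. Assign each grazer T = 0.012·V^0.27 mmol C/m³, using its volume V in µm³.
2. Base ingestion on preference-weighted prey in excess of T.
3. Repeat with a coefficient of 0.025, retaining the original run as a control.
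4. Check group biomass from shore to open water against field samples before generating any spectra.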